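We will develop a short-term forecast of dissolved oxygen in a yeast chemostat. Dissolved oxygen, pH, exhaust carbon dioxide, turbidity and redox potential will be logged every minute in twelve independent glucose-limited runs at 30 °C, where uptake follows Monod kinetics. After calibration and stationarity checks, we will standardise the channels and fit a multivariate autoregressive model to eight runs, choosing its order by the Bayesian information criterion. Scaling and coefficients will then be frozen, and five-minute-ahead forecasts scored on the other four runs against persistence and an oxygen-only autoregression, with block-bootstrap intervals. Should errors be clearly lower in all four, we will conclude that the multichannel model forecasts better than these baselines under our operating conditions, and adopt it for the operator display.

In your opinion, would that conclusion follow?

A yeast cell in this vessel consumes glucose almost as soon as it arrives, so a small feed fluctuation quickly changes its respiration. I would expect oxygen, carbon dioxide, pH and redox potential to register that response with different delays, while turbidity follows more slowly. The extra channels could therefore plausibly carry information about oxygen five minutes later.

My first concern is that Monod uptake is nonlinear while the model is linear. Near a steady operating point, however, cells experience only a narrow stretch of that curve, where a linear approximation is reasonable. Glucose-limited yeast can also synchronise into respiratory oscillations, which might make persistence an easy baseline to beat. The oxygen-only autoregression can exploit that rhythm too, so it provides the tougher comparison. If either effect defeated the multichannel model, it would show up in the test errors.

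Next I follow the carbon dioxide from the cell through the liquid, headspace and tubing. It reaches the analyser late, and the oxygen probe has its own lag. Those delays, together with correlated channels, would make it hazardous to read the coefficients as causes. Your claim concerns only prediction, though, and the operator display will receive the same delayed signals as the logger.

I also look for a route by which the test data could influence the fit. Order selection uses the eight training runs, scaling and coefficients are frozen, and scoring uses four separate cultures, so I see none. Block bootstrapping allows for correlation between neighbouring errors. Four runs cannot establish performance during pump failures or at other dilution rates, but your conclusion is limited to your operating conditions.

I am fairly confident that clearly lower errors in all four runs would support the conclusion as worded. The risk of a spurious advantage over these baselines looks low, and I would go ahead as planned, including adopting the model for the display if it meets that test.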